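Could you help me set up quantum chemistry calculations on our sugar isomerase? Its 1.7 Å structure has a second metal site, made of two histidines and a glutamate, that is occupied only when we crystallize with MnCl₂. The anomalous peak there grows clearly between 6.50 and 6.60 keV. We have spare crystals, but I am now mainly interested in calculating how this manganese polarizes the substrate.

Measure the site across the zinc edge before building your model. Stray zinc can dominate a site that requires MnCl₂, and even half zinc leaves a roughly threefold Mn jump. Record fluorescence at 12 keV, then collect low-dose anomalous data on one crystal at 6.50, 6.60, 9.60 and 9.70 keV, also bracketing any other detected metal's edge. Using common phases and resolution, compare f″(S) × site peak / mean sulfur peak, with f″(S) at 0.8 for the lower pair and 0.4 for the upper. If both edges jump, the site is mixed, so run the calculation with each metal.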